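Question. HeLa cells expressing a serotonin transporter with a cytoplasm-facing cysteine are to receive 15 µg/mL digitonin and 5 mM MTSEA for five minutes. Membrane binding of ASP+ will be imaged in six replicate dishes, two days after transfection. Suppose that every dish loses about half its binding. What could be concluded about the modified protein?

Model answer. Very little yet. The reagent must cross a boundary opened by one fixed treatment, and incomplete opening makes a target seem unresponsive. Nematode larvae given a standard cuticle digestion can remain impermeable to antibody and stain falsely negative, with strains differing for unknown reasons.

Here the boundary is the plasma membrane. Inhibition equals the fraction modified times the effect of modification, so unreached transporters would make a dead protein look half active, however consistent the dishes.

Even 5 mM of nominally permeant MTSEA doesn't guarantee access. Titrate digitonin from zero to beyond 25 µg/mL against a range of MTSEA concentrations, normalizing to matched detergent-only cells. Confirm that membrane binding survives, and infer residual activity only if inhibition plateaus with both detergent and reagent.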